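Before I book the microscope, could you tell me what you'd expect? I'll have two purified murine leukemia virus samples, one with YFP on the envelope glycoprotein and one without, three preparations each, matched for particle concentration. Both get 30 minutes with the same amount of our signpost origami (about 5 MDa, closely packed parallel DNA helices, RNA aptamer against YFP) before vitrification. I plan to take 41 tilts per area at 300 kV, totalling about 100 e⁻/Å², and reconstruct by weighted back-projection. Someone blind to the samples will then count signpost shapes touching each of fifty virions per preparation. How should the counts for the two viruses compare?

The YFP virus should have clearly more signposts per virion in all three preparations, with the untagged virus at or near zero. The aptamer has a target on only one of them, and with particle and origami concentrations matched, chance contacts should be about equally common in both.

Will you actually see the tags at that dose? You have roughly 2.4 e⁻/Å² per tilt, which is ordinary for tomography. A 5 MDa block of packed DNA is tens of nanometres long, and its phosphorus helps it stand out, so weighted back-projection with binning or low-pass filtering should show it well. The missing wedge will smear some orientations, and your counter may miss a few above or below the virions. That would trim the totals, but it couldn't erase a difference between specific binding and occasional contact.

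I'd expect variation between virions because Env incorporation varies, and fewer signposts than Env spikes because the tags are bulky. With 150 virions per group, compared by preparation means, you have plenty. Book the microscope.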